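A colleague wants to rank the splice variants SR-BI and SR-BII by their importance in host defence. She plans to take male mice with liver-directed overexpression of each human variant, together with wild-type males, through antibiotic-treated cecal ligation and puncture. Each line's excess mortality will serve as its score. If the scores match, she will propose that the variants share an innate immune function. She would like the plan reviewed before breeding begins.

Plan a steroid arm and a vehicle arm for all three genotypes before ranking anything. The two transgenic lines die about equally often in this model, but equal mortality need not mean a shared mechanism.

SR-BI males have almost no stored adrenal lipid and an inadequate corticosterone rise, even though their adrenals scarcely express the transgene. Steroids markedly improve their survival. SR-BII males also lose much of their adrenal lipid, yet show neither a clear hormone deficit nor steroid rescue. The proposed score would hide that difference.

I would try this revision first.

1. Run a small pilot of the six groups, because the regimen's effect on wild-type survival isn't established.
2. Directly after surgery, give the steroid groups subcutaneous 6α-methylprednisolone at 1.6 mg/kg with fludrocortisone acetate at 40 µg/kg, in 20 mL/kg saline containing 3% dimethyl sulfoxide. Continue with half doses daily for four days. Give the other groups vehicle on the same schedule.
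3. Compare serum corticosterone among the vehicle groups at 24 hours, sampling at the same clock time. A value clearly below wild-type marks a possible adrenal confound. Neither plasma HDL cholesterol nor adrenal lipid staining can replace this measurement.
4. For each genotype, subtract survival on vehicle from survival on steroids. Use that difference to assess rescue, since a transgenic line can appear to catch up merely because treated controls fare worse.
5. Read the hormone and survival results together for each variant.

Where a line has low corticosterone and benefits from treatment, an adrenal contribution is likely, although suppression of inflammation could also explain the benefit. Its mortality should not be reported as a host defence score. Where a line shows neither sign, she can reasonably move on to non-adrenal mechanisms. I recommend breeding for the six-group pilot.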